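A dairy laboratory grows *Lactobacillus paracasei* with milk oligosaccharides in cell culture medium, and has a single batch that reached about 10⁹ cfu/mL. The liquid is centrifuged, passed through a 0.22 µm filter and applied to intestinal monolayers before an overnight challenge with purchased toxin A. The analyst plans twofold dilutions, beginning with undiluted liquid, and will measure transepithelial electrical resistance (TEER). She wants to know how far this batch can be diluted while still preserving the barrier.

The planned dilution series is appropriate. Inoculum becomes a concern when live lactobacilli spend the night on the monolayer with oligosaccharides. In that arrangement, joint protection may peak near 10⁵ cfu/mL and disappear above 10⁷, so the starting density has to be titrated under challenge. Here the filter has removed the bacteria. Nothing multiplies in the insert, and 10⁹ cfu/mL describes only the culture from which the liquid came.

The analyst should therefore proceed from undiluted filtrate downward, using fresh medium as the diluent. She should include untreated inserts, toxin-only inserts and uninoculated oligosaccharide medium carried through the same handling. Recording pH and including a matching lactic acid control will show whether acidity alone explains any effect.

For each insert, she divides final TEER by baseline TEER and plots this ratio against dilution. The answer is the greatest dilution that reproducibly holds the ratio above that of the challenged medium control, with the cells still viable. If none does, she reports no detectable protection from this batch.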